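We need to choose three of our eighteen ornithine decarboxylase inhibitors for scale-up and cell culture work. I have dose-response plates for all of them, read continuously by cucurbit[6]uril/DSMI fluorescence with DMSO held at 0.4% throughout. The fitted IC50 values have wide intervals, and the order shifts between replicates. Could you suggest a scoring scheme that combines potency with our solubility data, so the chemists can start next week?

Remeasure potency before scoring anything. DMSO displaces DSMI from cucurbit[6]uril, and 1/(1 + 0.4/0.056) predicts that you kept only an eighth of the signal. Constant vehicle does not repair that, so your ranking may largely reflect noise.

1. Titrate solvent against the reporter, with and without saturating putrescine, and against free dye. Expect a usable limit near 0.005%, but trust your own curve, because that number is not well established.

2. Rerun the doses without reporter. Dilute timed aliquots at least 80-fold (0.4/0.005) into it and read straight away. Water-soluble compounds could instead be dosed without DMSO, but rank the series under one protocol.

3. Verify that diluted putrescine is measurable using standards matched for solvent and substrate. Keep ornithine identical across compounds, since raising it inflates competitive inhibitors' IC50 values.

4. Confirm without enzyme that neither vehicle nor compound dims the reporter or blunts its response to putrescine.

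5. Refit the curves and take the three most potent compounds that are soluble at your intended cell doses, treating indistinguishable potencies as ties.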